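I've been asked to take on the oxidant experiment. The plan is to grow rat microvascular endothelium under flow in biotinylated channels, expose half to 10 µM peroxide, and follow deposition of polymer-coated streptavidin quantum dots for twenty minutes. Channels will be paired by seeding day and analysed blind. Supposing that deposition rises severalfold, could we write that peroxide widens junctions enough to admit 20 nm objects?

That sentence would turn the diameter of a probe into the diameter of an opening, without my having seen where the probe went. If there's more than one way over a barrier, extra traffic could mean that any of them has become easier. The probe's dimensions won't tell me which.

For these dots, the main way seems to be through the cell bodies, maybe because of the amphiphilic coat. Peroxide at this dose also strips the glycocalyx, which could give them better access to the cell surface, though it may do other things too. I could get a large rise with the junctions unchanged, and blame the wrong structure.

So I could claim only increased apparent dot permeability. Reasoning from size is valid among tracers that travel the same way, and even untreated cells can give a dot value about four times that of much smaller avidin.

I'll add FITC-avidin and phycoerythrin-NeutrAvidin to both arms, at about 0.1 µM in 1% albumin, and overlay all deposits on cell outlines and nuclei. I'll also check the glycocalyx with lectin, and include biotin-free channels to see how much dot signal is simply held in cells. I expect more diffuse dot signal with little change in avidin. I'll write that junctions widen only if protein permeability rises, with deposits along borders or at corners.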